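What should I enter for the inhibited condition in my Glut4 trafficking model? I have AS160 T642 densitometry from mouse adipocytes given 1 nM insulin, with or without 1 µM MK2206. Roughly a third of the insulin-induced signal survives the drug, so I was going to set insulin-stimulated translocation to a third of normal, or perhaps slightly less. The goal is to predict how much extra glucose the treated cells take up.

Measure that input first. Translocation can be essentially zero despite substantial T642 phosphorylation, so even a discounted band estimate could predict uptake that never happens.

Titrate MK2206 against surface staining of HA-Glut4-GFP, and enter the insulin-induced HA/GFP increment with drug divided by the increment with vehicle. For a fully blocked condition, use the lowest dose reaching baseline, whatever the band shows, and confirm that resistant Akt2-W80A restores the response. Model Glut1 uptake separately. Reports of this mismatch are mixed, so test it at your own 1 µM condition.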